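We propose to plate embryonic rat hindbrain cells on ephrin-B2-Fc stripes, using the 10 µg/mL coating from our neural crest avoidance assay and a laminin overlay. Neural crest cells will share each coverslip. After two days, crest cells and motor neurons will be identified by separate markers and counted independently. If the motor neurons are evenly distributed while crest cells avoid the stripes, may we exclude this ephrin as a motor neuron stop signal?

Opposite responses cancelling in a pooled count would be the usual objection, but your independent counts answer it. My concern is that the dose was chosen for different cells doing a different thing. Capable cells can show nothing until their own requirement is met. In sparse neuronal labelling, a dilution of the activating vector that suits the hippocampus can leave cerebellar Purkinje cells dark, probably because they need more copies to switch on.

Your crest recipe could likewise leave motor neurons untouched, and you would discard a real stop signal. I can't say that it will, but mouse striatal neurons accumulate on EphB1-Fc at 50 µg/mL and not at the 10 that repels interneurons.

Enough to repel may be too little to halt. Please add stripes of at least 50 µg/mL, with Fc-only controls matched to each dose in molarity and clustering antibody. A hidden response should appear as accumulation on the stronger ephrin stripes alone. Make no exclusion before running that comparison.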